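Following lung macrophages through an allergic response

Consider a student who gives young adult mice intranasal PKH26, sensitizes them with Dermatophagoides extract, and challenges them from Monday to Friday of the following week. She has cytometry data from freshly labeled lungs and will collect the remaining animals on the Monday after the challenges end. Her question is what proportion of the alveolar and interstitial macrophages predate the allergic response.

She should also harvest on Tuesday and Friday of challenge week, taking three or four labeled mice each from allergen and saline groups, plus an undyed allergen control for background. Dendritic cells can become fleetingly positive then and be mistaken for resident macrophages, although monocytes, granulocytes and all baseline, saline and final samples appear clean. After separating them with CD64 and MerTK, she should compare labeled counts and fractions with controls, tightening macrophage gates if uptake appears. Its timing is poorly established, hence the two dates. Initial dye in the interstitial gate is plausible and should be quantified as that compartment's reference.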